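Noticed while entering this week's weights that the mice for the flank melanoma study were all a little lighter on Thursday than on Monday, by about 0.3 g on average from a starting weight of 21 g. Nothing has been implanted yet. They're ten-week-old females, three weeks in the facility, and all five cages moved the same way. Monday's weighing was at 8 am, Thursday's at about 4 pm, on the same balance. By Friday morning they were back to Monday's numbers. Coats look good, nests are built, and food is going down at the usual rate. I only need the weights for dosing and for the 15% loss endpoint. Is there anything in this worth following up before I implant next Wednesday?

No, there is nothing here to follow up, so go ahead and implant on Wednesday. Mice eat and drink mostly at night and lose a little weight through the day, so being 0.3 g lighter at 4 pm than at 8 am is normal. All five cages moving together and returning to Monday's numbers by Friday morning fits that pattern well.

The dip is about 1.4% of body weight, which makes no practical difference to dosing. Your 15% endpoint is a loss of about 3.2 g from 21 g, roughly ten times as much.

For the study, take each mouse's baseline on implantation morning and weigh at about the same time of day from then on. Putting each animal's cutoff on the weighing sheet (17.85 g for a 21 g mouse) makes it easy to check at a glance. Once tumors are sizable, score body condition too, since a 1,000 mm³ tumor adds about a gram and can mask real weight loss.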